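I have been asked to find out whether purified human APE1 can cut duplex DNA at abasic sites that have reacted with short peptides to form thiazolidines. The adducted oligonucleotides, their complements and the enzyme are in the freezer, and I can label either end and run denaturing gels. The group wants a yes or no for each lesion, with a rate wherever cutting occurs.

My instinct is to use standard buffer and keep adding enzyme, but that invites a false negative. Even micromolar APE1 barely cuts this type of adduct there, whereas nanomolar enzyme works under nucleotide incision conditions. Magnesium makes the largest difference, with pH second.

1. I'll prepare both buffers: 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2, and 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Each gets 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. I must tally the EDTA in my stocks, since a little could bind all the magnesium in the second.

2. Per 10 µl reaction, I'll anneal 60 fmol of 5′-labelled strand with 200 fmol of complement for ten minutes at 4°C. This happens last thing, because duplex formation speeds reversion to abasic sites.

3. I'll titrate APE1 from 0.1 to about 600 nM at 30°C, sampling at 0, 5, 10, 20, 30 and 40 minutes. I expect saturation around 10–20 nM. Past my plateau I'll incubate longer, as a step after binding seems to limit the rate.

4. My controls are ordinary abasic and lesion-free duplexes, adduct in low-magnesium buffer without enzyme, and adduct with APE1 and 10 mM EDTA replacing magnesium.

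5. After 20% urea-PAGE, I'll measure the adduct band's share of each lane, since contaminating abasic DNA yields the same product. The slope of ln(fraction remaining) against time is −k, and the half-life is 0.693/k. Distinct phases get separate fits.

6. I'll repeat with a 3′ label, looking for a downstream fragment slower than the ordinary abasic product. That confirms the adduct is still attached and exposes exonuclease pausing disguised as incision.

A yes needs that fragment plus adduct loss above the controls. A no needs failure in both buffers with excess enzyme and long incubation while the abasic control is cut. I'll state the buffer each time. My expectations rest on one short peptide in one sequence, and my answers won't cover intact protein crosslinks or repair in cells.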